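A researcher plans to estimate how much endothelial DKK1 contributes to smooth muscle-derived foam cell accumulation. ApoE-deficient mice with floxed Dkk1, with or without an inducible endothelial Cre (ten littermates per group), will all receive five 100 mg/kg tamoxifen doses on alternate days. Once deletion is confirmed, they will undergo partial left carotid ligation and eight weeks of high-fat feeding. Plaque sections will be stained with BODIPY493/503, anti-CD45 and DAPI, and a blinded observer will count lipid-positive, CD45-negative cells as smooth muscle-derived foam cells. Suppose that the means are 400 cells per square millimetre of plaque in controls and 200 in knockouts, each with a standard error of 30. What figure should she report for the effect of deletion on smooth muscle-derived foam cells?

The main thing I would weigh is that CD45 negativity identifies these cells by exclusion. Endothelial cells, cells that have undergone endothelial-to-mesenchymal transition and poorly stained macrophages could all enter her count. The endothelial contribution deserves thought because disturbed flow promotes that transition and the deletion is endothelial. Still, smooth muscle is the main expected source of non-leukocyte foam cells within ApoE-deficient plaques, and the luminal endothelium is a thin, recognizable layer. Requiring smooth muscle actin would introduce its own error, since these cells often lose it as they load with lipid.

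For other cells to explain the whole difference, they would have to make up at least half of the control count and essentially vanish after deletion. That is unlikely with a working CD45 stain. As a rough illustration, an unchanged background of 40 cells per square millimetre would make the true reduction 56%, while a background that also halved would leave it at 50%. Even losing all 40 would give 44%. Those shifts are within her sampling uncertainty, although proof of origin would require lineage tracing.

The other consideration is the denominator. If deletion also shrinks the plaques, the total number of foam cells will fall by more than their density does. That leaves the density comparison valid, provided she names it as such and gives plaque area alongside it.

She should report about a 50% reduction in foam cell density, or 200 fewer cells per square millimetre of plaque. The standard error of that difference is about 42, giving a 95% confidence interval of roughly 110 to 290 fewer cells, and the percentage reduction has a standard error of about 8 points. She should state that smooth muscle-derived foam cells were defined as BODIPY-positive, CD45-negative cells, which is a reasonable proxy here.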